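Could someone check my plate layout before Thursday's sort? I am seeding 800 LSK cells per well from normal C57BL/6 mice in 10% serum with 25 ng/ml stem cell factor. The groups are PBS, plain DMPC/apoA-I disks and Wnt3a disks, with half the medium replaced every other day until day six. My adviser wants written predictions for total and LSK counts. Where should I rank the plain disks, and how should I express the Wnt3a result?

Rank the plain disks above PBS for both counts. People often put them level, assuming an inert vehicle, or lower, recalling that HDL suppresses progenitors. But suppression is mostly seen in mutant or fat-fed animals and under LDL stimulation, where there may be cholesterol-driven proliferation to reverse. Normal sorted cells in medium like yours can grow more with disks alone, even when β-catenin looks unchanged.

That determines your denominator. Express the Wnt3a effect as Wnt3a disks divided by plain disks, and show plain disks divided by PBS separately. Dividing Wnt3a disks by PBS would give the protein credit for both effects. Calculate these ratios within each sort and use paired comparisons across sorts.

Do this for viable totals and for absolute LSK numbers, meaning viable total times LSK fraction, since percentages can conceal growth. Make sure both stocks deliver the same DMPC and apoA-I doses at every feed, and equalize leftover detergent.

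This prediction has support from only one laboratory, so use your spare wells for a six-day titration of plain disks.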